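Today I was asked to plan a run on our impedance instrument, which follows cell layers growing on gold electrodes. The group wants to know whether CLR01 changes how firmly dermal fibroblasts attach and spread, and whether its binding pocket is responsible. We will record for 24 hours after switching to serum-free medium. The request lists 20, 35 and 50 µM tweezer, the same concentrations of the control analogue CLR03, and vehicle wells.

Impedance falls when cells die or round up, so I need control wells that stay healthy. I cannot assume that of CLR03. In foreskin fibroblasts without serum, a day above 16.7 µM can lower MTT viability, although CLR01 is tolerated at 50 µM. Every requested control dose lies above that mark. If both traces dropped, I might dismiss a real pocket-dependent effect as nonspecific.

The evidence is narrow and the onset uncertain, so I will first titrate both compounds from 5 to 50 µM at our density, in our medium, for 24 hours. Each gets a separate cutoff at 90% of vehicle by MTT and nuclear count.

I will add pairs at 5 and 15 µM, provided they pass, and keep higher pairs only if those pass too. Any remaining CLR01 doses get compared with vehicle, with a parallel viability plate. An effect confined to those doses will leave the pocket question unanswered.

If CLR03 lowers both impedance and cell number, I will go lower. Calculating impedance per cell would not undo poor spreading among stressed survivors.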